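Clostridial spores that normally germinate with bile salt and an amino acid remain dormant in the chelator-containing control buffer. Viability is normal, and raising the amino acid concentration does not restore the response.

The chelator is most likely removing calcium that germination needs. C. difficile appears to need low-micromolar calcium, perhaps as a cofactor, separately from its co-germinant role at millimolar levels. EGTA removes both, so a block does not show that calcium is a required co-germinant. Extra amino acid cannot compensate, and viability stays normal because plating relieves the block.

To check, run these with the same bile salt and amino acid concentrations:

- Omit the chelator, and also test treated spores after washing them. Germination in both shows a reversible buffer effect.
- Titrate EGTA from 0 to 50 µM, extending if needed, as the dose varies with spores and buffer. At the lowest blocking dose, test equimolar CaCl2 with and without EGTA. Even partial rescue supports a trace requirement, provided that calcium does not stimulate without EGTA. A millimolar excess would act as a co-germinant itself.
- Try MgCl2 in parallel, especially with EDTA, which binds both metals well. Rescue by either suggests a broader divalent cation requirement.

Next most likely is low pH, since chelator stocks can acidify a weak buffer and release more protons on binding calcium. Use 50 mM HEPES and confirm pH 7.5 in the complete mix. If the chelator-free sample also fails, make fresh germinants and try a known good spore prep.

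Score by OD600 and phase contrast over an hour at 37 °C, because chelators suppress terbium fluorescence even when spores germinate. For a routine control, use ordinary buffer with no chelator and no added calcium. Chelex treatment could also strip the needed trace. To limit calcium released by the spores, use a dipicolinate-deficient mutant.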